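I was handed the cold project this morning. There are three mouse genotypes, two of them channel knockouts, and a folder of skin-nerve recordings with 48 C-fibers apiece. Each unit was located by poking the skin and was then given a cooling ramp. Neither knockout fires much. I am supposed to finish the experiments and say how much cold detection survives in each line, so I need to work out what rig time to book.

A class missing from 48 units could still be 3/48 of the population, about 6%, even if it responds to poking. If those fibers fire hard to cold, I'm underestimating what survives and perhaps overlooking a genotype difference. I'll book a separate search in all three lines, holding the bath at 33–35°C and passing ice just above the corium without contact. I'll log at least 100 filaments each and give every isolated hit a controlled ramp. Because ice favors strong responders, my prevalence figures will come only from the poked units.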